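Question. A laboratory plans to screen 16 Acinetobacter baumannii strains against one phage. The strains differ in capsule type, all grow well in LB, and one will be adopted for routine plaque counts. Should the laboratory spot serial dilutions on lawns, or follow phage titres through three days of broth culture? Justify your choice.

Model answer. A lawn reports replication only when it also produces visible damage, and assays with an added requirement can lose true positives. Similarly, a fly cell might recombine its DNA yet stay dark, possibly because it silences the fluorescent reporter. In A. baumannii, some strains support a phage in broth without giving plaques, so lawns may well miss hosts among these sixteen.

That matters only if the missed hosts are wanted. This laboratory needs a strain for counting plaques, and one that gives none is useless however well it works in liquid.

It should therefore use lawns. Spot tenfold dilutions, incubate overnight, and adopt a strain giving distinct plaques at a high, reproducible titre.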